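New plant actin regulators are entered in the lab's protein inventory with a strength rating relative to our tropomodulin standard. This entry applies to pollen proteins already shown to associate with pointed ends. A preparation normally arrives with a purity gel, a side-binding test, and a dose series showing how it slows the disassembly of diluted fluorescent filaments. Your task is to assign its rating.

The usual shortcut takes the disassembly midpoint as affinity, which can understate potency against growth a hundredfold or more.

1. Incubate barbed-end-capped seeds with the protein and add 2 µM pyrene-labeled monomers, because addition needs its own measurement.
2. Cover low nanomolar through micromolar doses, because the disassembly range may be entirely saturating.
3. Normalize initial slopes to untreated seeds and find the dose giving half-maximal inhibition. Include tropomodulin, because the order may reverse.
4. Rate growth and loss separately. Never convert between them, because evidence for the gap covers only one family.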